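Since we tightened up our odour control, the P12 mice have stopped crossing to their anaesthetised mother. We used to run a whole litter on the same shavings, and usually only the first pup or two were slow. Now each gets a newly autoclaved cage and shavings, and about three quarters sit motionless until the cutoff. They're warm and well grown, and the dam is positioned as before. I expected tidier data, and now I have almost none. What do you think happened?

You probably removed the familiar smell that let them move. Your first pups were scenting the shavings for the rest, and now every pup goes first. At P12, an entirely clean floor can cause immobility even with the mother present.

1. Reserve soiled shavings from each litter's own cage, excluding the nest. Start with 30 cc per 100 cc of clean bedding, and spread it evenly so that no patch draws pups away from her. Clean the cage and lay a new portion for every pup. This keeps odour consistent without laying a trail.
2. Confirm it by splitting two or three litters between autoclaved shavings and the mixture, alternating the order and timing both first movement and arrival.
3. If they still freeze, try a larger soiled share, as the best ratio is uncertain. If they remain slow, shorten the distance or test in the home cage with littermates removed.

Avoid changing home cages for two or three days beforehand, and keep the failed trials as censored data, separate from the revised protocol.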